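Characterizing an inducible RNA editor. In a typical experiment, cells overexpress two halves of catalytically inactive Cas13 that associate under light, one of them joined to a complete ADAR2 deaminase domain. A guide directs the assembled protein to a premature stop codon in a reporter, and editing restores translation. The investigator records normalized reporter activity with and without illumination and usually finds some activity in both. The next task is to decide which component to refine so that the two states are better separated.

The deaminase variant is often the most consequential choice. Splitting Cas13 makes targeting conditional but leaves the deaminase working. At high expression, hyperactive variants edit the reporter unguided, so the intuitive remedies of shortening guides or weakening reassembly may leave most background intact.

Build up the system stepwise, holding deaminase expression constant. Measure reporter alone (R), then add the deaminase-bearing half (A), then the guide (G), and then the remaining half in darkness (D) and light (L). The successive increases A−R, G−A and D−G approximate the contributions of the unguided enzyme, the guide and spontaneous reassembly.

Address the largest first. Where A−R makes up most of D−R, screen wild-type and hyperactive deaminases for the greatest L/D compatible with adequate editing. E488Q/T490A tends to buy stronger induction at the price of more leak. Only then vary spacer length and mismatch position, and verify editing by sequencing.

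Support for this order comes from a narrow range of conditions. Repeat the series when changing the target or expression level.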